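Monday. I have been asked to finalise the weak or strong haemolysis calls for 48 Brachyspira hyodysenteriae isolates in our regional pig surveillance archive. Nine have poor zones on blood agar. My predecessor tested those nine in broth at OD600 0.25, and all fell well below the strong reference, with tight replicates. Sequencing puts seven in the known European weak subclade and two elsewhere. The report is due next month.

What do I actually know? These nine have little activity on agar and early in broth growth. Strains can differ in the density at which strong activity appears, so any of them might equal the reference later. More replicates at 0.25 would never reveal that. The missing measurement is a denser harvest, and until I have it I'll mark them unresolved.

The two outside the subclade go first, together with one member for comparison. The other six follow. The tree only sets my order of work, because changing calls by genotype could hide an independent origin of weak haemolysis.

I'll grow independent cultures and harvest at OD600 0.25 and 0.55, within about 0.05. Each density needs its own matched strong reference and known weak control. Since we have replaced our photometer, I'll first check with growth curves that those readings give suitable early and later harvests.

The supernatants go onto washed sheep erythrocytes, with sterile broth and detergent controls. From the absorbances, percentage lysis is 100 × (sample − broth)/(detergent − broth). If lysis saturates I'll dilute, since two samples at the ceiling can look falsely equal.

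Then I'll compare each isolate with the reference at each density separately, correct for multiple comparisons and weigh the gaps against the scatter of my controls. An isolate clearly lower at both is weak. One that catches up is strong in capacity, with a flag for density dependence. As 0.55 is only a working value, I'll sample later if activity is still climbing.

I can't predict whether any calls will change, because the frequency and mechanism of this behaviour are unknown. The report should advise anyone doing genetic associations to rerun them without flagged isolates, and to remember that variants shared by the subclade may just mark ancestry. It should also say that these calls don't establish whether an isolate causes disease.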